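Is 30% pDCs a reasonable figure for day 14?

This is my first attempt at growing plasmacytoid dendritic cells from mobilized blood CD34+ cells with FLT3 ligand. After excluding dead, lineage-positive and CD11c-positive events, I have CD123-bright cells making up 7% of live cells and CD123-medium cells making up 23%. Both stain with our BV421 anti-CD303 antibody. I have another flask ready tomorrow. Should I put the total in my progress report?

Summing everything above a fluorescence-minus-one control after standard Fc blocking is customary, but that control cannot detect nonspecific antibody binding, and that block may not stop it. Your CD123-medium cells may be grabbing antibody, probably through CD64.

Tomorrow, run your normal stain beside one preincubated with both human IgG and TruStain FcX (initially 2.5 µL each in 50 µL, 15 minutes, room temperature, no wash). If only the bright cells keep CD303, report those alone, nearer 7%. The limited evidence comes from cord blood, so your side-by-side check matters.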